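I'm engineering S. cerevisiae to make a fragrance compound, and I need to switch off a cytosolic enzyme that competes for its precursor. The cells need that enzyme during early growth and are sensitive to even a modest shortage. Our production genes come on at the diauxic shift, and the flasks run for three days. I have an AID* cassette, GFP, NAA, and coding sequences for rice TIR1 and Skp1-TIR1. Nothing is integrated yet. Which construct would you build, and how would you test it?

Most people would start with plain TIR1 to protect the enzyme, reasoning that tethered Skp1 must make a more aggressive, leakier ligase. In budding yeast, expect the reverse. Plain TIR1 acts faster but can remove about a third of a target without auxin. The fusion tends to preserve the baseline and needs two to three hours for depletion. Your run can easily absorb that wait, so start with Skp1-TIR1.

1. Express the receptor from a medium-strength promoter, because strong expression encourages leak. Build a matched plain TIR1 strain and one without a receptor.

2. Put AID* and GFP on a terminus the enzyme does not need. Consider capping the degron's outer end with the small protein Cup1, which can reduce basal loss. Do not assume that another cap will do the same.

3. Measure background-subtracted fluorescence F without auxin. Calculate leak = 1 − F(receptor)/F(no receptor), using the identical tagged enzyme throughout, since tags alter signal.

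4. Add 1 mM NAA in early log phase and follow F(t)/F(0) for several hours, because cytosolic targets tend to clear more slowly than nuclear ones. Treat the receptor-free strain too, as NAA can lower the signal somewhat by itself.

5. Keep the least leaky design that depletes the enzyme in time.

6. Compare tagged and untagged strains without auxin for enzyme abundance and product formation. Even with the fusion, a tag can change metabolism while growth looks healthy.

7. Try induction before and after the diauxic shift, and measure final titre. Removing a competing enzyme may work best early, but if that arrests growth before your pathway comes on, you could lose half the product or more.

The receptor ranking rests on a small amount of reporter work, and its mechanism is unknown. Steps 3 and 4 will show whether it holds for your enzyme.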